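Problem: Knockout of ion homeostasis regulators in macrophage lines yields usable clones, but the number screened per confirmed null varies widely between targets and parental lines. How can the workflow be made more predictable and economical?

Measure editing in the pool before cloning, and use that to decide how many clones to screen. Most of the variation comes from guide efficiency, the fitness cost of the knockout, target copy number and single-cell survival, all of which can be estimated beforehand.

Characterize each parental line once. Optimize Cas9 ribonucleoprotein electroporation at a neutral locus, measure cloning efficiency, and check copy number, since macrophage lines are often aneuploid. Then test three guides per target in an early shared exon or essential domain, keeping two that exceed roughly 70% editing.

Sequence each pool around days three and fourteen, freezing an early aliquot. Low editing at both points calls for better guides or delivery. Stable frameshifts mean you can clone, while falling frameshifts indicate selection against nulls, which is common with ion regulators. DepMap gives useful advance warning.

Selection can also depend on the parent. WNK1 restrains the NLRP3 inflammasome, and its nulls appear to be lost from immortalized macrophages with that pathway intact. For Wnk1, use a parent lacking NLRP3, ASC or caspase-1 if your assay allows. For other targets, compare pools in both backgrounds before assuming this helps.

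For stable pools, the expected null fraction, p, is roughly the frameshift fraction raised to the power of the copy number. At 70% frameshifts, that is 49% for two copies and 24% for four. Screening about 6/p clones, here 12 or 25, gives around a 95% chance of three nulls. Alleles are not edited independently, so treat this as a planning estimate. Divide by cloning efficiency to get the number of wells, and use 30 to 50% conditioned medium if outgrowth is poor.

Genotype at the 96-well stage with barcoded amplicon sequencing and expand only candidates, including slow growers. Confirm protein or functional loss, because large deletions can hide alleles and exon skipping can preserve activity. Keep three clones across two guides, with matched control clones.

Finally, set a stopping rule. If frameshifts halve in the pool, or the planned screen yields no nulls, switch to inducible CRISPRi or a degron. Where a pool already shows 85 to 90% protein loss, skip cloning for population assays, which is usually the biggest saving.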